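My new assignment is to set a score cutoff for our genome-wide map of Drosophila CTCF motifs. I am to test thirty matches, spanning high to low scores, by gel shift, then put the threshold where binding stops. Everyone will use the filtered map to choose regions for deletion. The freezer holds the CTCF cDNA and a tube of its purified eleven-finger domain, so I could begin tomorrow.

A cutoff based on that tube could throw real sites off the map. The fingers alone can fail to shift sequences that full-length CTCF binds, and I would be fitting my threshold to false negatives. Whether the fragment lacks helpful residues or simply folds less well is unsettled. There is no dependable miss rate to correct with, so I need the right protein from the start.

First, I will clone the whole coding sequence behind GST and express it in E. coli, which can supply enough active material. I will check that the purified fusion is intact, expecting a calculated mass near 120 kDa. If I see breakdown, I will lower the induction temperature.

Next, I will label probes of 150–250 bp and begin with 0.2 µg of protein per reaction. Binding takes 15 minutes at room temperature in PBS, pH 7.4, containing 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). The complexes are large, so I will use 3.5% native polyacrylamide in TAE, run for three hours at 12 V/cm and 4°C.

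My controls will be GST alone, an established site and an unrelated probe. A match enters the fit as unbound only if it stays free across a full-length titration that shifts the established site.

The freezer stock is optional, though it could separate single from double occupancy where motifs lie close together. If I use it, I will match molar amounts: picomoles equal nanograms divided by kDa, making 200 ng of the full fusion about 1.7 pmol. Where only full-length protein shifts and the controls are clean, I will record binding, and mutate the motif if I doubt its specificity.

Only then will I fit the cutoff. It will describe the ability to bind, so regions chosen for deletion still need chromatin immunoprecipitation to establish occupancy in cells.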